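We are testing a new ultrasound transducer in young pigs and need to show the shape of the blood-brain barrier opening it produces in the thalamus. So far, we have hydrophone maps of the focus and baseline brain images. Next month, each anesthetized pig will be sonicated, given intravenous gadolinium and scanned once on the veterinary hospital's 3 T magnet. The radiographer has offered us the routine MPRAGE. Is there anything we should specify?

Ask for T1-SPACE or the equivalent T1-weighted 3D variable-flip-angle turbo spin echo. Begin around TR 700 ms and TE 6.4 ms, then segment the enhancement after aligning it to baseline.

Patchy thalamic uptake may merge with its surroundings on MPRAGE. A plain spoiled gradient echo evens out the tissue, yet contrast-filled vessels could add false branches to your shape. SPACE dims that moving blood as well.

These settings come from macaques, and findings elsewhere vary. Check in your first pig that major vessels are black and the unsonicated thalamus lacks comparable foci.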